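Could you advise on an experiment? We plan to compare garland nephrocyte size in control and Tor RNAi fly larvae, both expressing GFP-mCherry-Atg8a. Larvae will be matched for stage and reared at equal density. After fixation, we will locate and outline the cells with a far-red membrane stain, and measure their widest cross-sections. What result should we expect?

People usually worry about crowding or developmental stage affecting size, but you have matched both.

Your cells do carry a label whose removal will differ between groups, and faster removal can make a well-supplied label look sparse. Nephrocytes probably digest this reporter rapidly, so more autophagy can show up as lower whole-cell GFP, with no useful puncta or mCherry pattern. Results differ across labs, and anyone scoring autophagy that way should check the direction with controls.

Such fading could affect a size estimate if the reporter determined which cells you found or where you drew their edges. Your membrane stain does both jobs, so even a cell with no GFP left will be measured correctly.

Expect smaller cells with Tor knockdown, since Tor promotes growth. Trace the far-red outlines as planned, average the areas within each larva, and compare genotypes with animals as replicates.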